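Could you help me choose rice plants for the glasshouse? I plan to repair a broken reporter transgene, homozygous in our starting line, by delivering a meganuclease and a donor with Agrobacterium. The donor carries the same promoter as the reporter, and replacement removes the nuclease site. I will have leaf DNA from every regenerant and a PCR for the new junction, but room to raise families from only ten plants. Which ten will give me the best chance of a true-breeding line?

Give your first places to junction-positive plants whose target amplicon resists digestion by the nuclease. In barley with a comparable artificial target cut by I-SceI, heritable replacement concentrates in such plants. Half-cut plants with a correct junction look like perfect heterozygotes but usually fail, since their junction either belongs to recombined donor elsewhere in the genome or is never passed on. Your rice may behave likewise.

1. Before running samples, check every primer against the whole transferred DNA, including the marker and nuclease cassettes, for unintended binding sites.
2. Amplify across the reporter with primers that accept both alleles. Digest the products with your meganuclease beside a starting-line control, which must cut completely. Record each as roughly 0, 50, 75 or 100% cut.
3. Run the junction PCR separately, with one primer outside the homology and one specific to the donor.
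4. Rank fully or largely resistant plants with a junction first. An oversized band can be donor inserted into donor or true targeting with a faulty junction, so you can keep a resistant plant that has one if your reporter tolerates the fault.
5. Self the candidates and genotype about twelve offspring each for loss of the original allele. A nonchimeric heterozygote gives at least one replacement homozygote with probability 1 − 0.75^n, or 97% when n is twelve. In those offspring, PCR across the target should yield only the donor-derived product. A junction that segregates independently of the target lies elsewhere.
6. Examine both ends by DNA blotting and long-range PCR, as an inherited event can be correct on one side and rearranged on the other.

Fill your remaining places with half-cut plants, aiming for several of each class, and compare their families before discarding that class. Return to choosing half-cut plants only if they transmit replacement equally well.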